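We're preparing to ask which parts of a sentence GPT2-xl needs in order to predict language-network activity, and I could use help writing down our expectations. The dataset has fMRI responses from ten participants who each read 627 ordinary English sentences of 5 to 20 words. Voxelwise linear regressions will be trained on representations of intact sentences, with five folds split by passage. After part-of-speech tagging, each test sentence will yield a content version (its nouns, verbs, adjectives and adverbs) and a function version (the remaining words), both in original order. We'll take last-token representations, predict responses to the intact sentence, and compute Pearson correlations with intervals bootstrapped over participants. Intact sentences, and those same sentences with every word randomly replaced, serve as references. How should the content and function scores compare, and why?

The regression learns which features of GPT2-xl's representations track differences in brain response between sentences. Much of that variation concerns meaning, which is carried mainly by nouns, verbs, adjectives and adverbs. A content version reads like a telegram but usually preserves who and what the sentence is about. Because the last token draws on the preceding words, its representation should keep much of what the regression learned to use. A function version, such as "the of in a", could have come from almost any sentence.

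The versions will differ somewhat in length, so could content words win simply by being more numerous? Ordinary English is roughly half to three-fifths content words, which is a modest imbalance beside the difference in information. Your random replacement reference also keeps the full word count, so it shows what length achieves without the right words. Splitting by passage keeps neighbouring sentences' shared signal from propping up the scores.

I would expect intact sentences to score highest, content versions to follow fairly closely, and function versions to fall well below both, near or slightly above the random-word reference. The bootstrapped content-minus-function difference should be clearly positive, because content words preserve most of the sentence-specific meaning on which the predictions depend.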